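**When the aid to detection changes the sample**

Molecular beacons are meant to count RNA molecules in living cells by lighting up when they bind an engineered transcript. At higher doses, in some cell lines, they also increase its abundance, probably by stabilising it. A second counting method agrees with them, because it counts the same enlarged pool.

MitoTracker Red is meant to outline mitochondria. In the plant Arabidopsis it can make them appear longer than a fluorescent protein marker does, for reasons that remain unsettled. Batches agree because all are stained. With either probe, the reassuring check is made on material that the probe has already affected.

**Worked case**

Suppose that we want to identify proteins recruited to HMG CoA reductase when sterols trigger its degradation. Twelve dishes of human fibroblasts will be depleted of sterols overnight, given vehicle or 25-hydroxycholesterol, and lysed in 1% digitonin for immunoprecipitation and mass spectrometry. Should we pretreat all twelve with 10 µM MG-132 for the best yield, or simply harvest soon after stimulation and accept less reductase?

The proteasome inhibitor, like the beacon and the dye, would act on live cells in both arms. Good recovery of reductase and its partner Insig-1 would correspond to the agreeing counts and batches, since it would describe only treated cells.

Which way each partner moves has to be learned by experiment. MG-132 preserves reductase and increases associated Insig-1, but reduces associated UBIAD1, a real partner. The evidence is narrow and the mechanism unproven, but the richer sample could evidently omit a protein we are seeking.

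Choose the early harvest. Whereas a beacon can only be titrated, this reagent can be dispensed with. Give vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C, lyse cold, and make up any shortage of bait with extra dishes. Before mass spectrometry, confirm that sterol increases both Insig-1 and UBIAD1 relative to precipitated reductase. Retest without inhibitor any candidate previously rejected only in its presence.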